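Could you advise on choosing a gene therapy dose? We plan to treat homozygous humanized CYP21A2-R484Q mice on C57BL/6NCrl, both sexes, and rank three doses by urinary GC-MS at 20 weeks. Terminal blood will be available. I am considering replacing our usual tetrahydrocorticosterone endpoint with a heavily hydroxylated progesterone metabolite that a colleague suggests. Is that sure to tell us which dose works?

Your mice will be treated, and this marker is established only in untreated animals. So no, it is not sure to work. The compound, a tetrahydroprogesterone with three added hydroxyls, is elevated in mutants of both sexes in your line at that age, but neither its treatment response nor a diagnostic cutoff is established.

It is still the better urinary choice. Tetrahydrocorticosterone can be undetectable even in wildtype males, so a fully corrected male could look just like an untreated one.

1. Pilot three or four untreated mutants and wildtypes of each sex. Collect 24-hour urine, store it at −80 °C and acquire full scans.
2. Compare the candidate with pregnanediol isomers, 11-oxo-pregnanediol and tetrahydrocorticosterone, normalized to creatinine.
3. Include vehicle-treated mutants and wildtypes of each sex in the dosing experiment.
4. Measure terminal plasma progesterone and corticosterone, which distinguish genotypes in both sexes at 20 weeks. The urinary candidate cannot show restored glucocorticoid output.

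Choose the dose from plasma, and keep the urine endpoint exploratory until you see whether it follows those results.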